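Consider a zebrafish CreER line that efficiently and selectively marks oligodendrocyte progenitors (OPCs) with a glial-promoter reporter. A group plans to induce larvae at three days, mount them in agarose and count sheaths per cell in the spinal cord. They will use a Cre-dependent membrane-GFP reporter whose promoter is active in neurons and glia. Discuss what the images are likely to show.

Half of a tested labeling system is being replaced. A reporter displays recombination only where its own promoter works, so an apparently selective driver may have been acting unseen elsewhere.

The original reporter could not disclose recombination in neurons, whereas the new one can. The images may show isolated glia, but fluorescent axons could also bury the sheaths or be mistaken for them. This is only a suspicion in fish, prompted by limited evidence in mice. There, Kang Pdgfrα-CreER is specific with Rosa26-YFP yet gives widespread GFP with Tau-mGFP at 7 and 30 days, even with one tamoxifen dose. Whether neurons account for that is untested.

The group should first examine the exact cross early and late, with vehicle-treated and Cre-negative siblings and a lineage marker, and continue only if single cells can be resolved. Otherwise they should try another driver, as is advised in mice. For Tau-mGFP tracing, that means the less efficient Rivers Pdgfrα-CreERT2, which labels a proportion of OPCs together with their offspring. The phenotype is then confirmed with Kang and no Tau-mGFP, using EdU and CC1 to identify newly made oligodendrocytes.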